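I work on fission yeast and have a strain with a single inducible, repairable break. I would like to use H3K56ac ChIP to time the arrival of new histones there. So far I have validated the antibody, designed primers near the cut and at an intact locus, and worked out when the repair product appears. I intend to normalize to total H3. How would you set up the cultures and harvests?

Include a sirtuin-inhibited culture beside the untreated one. In budding yeast, sirtuins apparently erase deposited H3K56ac fast enough to flatten the trace, even during checkpoint signaling. Your species may differ, so test it.

Start with 25 mM nicotinamide, checking tolerance and bulk H3K56ac, and maintain it from before reassembly. Confirm repair timing in both cultures and harvest densely around it, since any rise may soon fade. Plot H3K56ac/H3 against its starting value at each locus. A pulse only at the treated break suggests deposition followed by removal. Untreated flatness alone cannot exclude arrival.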